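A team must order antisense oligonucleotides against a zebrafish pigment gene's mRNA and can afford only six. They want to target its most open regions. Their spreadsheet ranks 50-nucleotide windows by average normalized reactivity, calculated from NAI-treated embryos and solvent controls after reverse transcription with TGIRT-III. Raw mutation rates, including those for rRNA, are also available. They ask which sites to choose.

**1. Why might ordering against the top six windows miss good targets?**

The ranking may penalize adenine content. NAI with TGIRT-III can yield a smaller mutation increase at adenine than at any other base, reversing its usual prominence in SHAPE. Open, A-rich targets could thus sink down the spreadsheet as though they were paired.

**2. What would show whether that is happening?**

Return to the raw rates and compute treated minus control at positions having at least 1,000 reads in each library. Among exposed, unpaired rRNA nucleotides, divide the mean for adenine by the mean for everything else. Values reproducibly under one suggest an assay bias. This local check matters because the pattern is known from just one protocol and has no established size.

**3. How should the six sites be selected?**

Recalculate every window's average from C, G and U alone. Favor windows that score well both ways, and restore A-rich candidates whose other bases are reactive. Treat windows with few remaining positions as uncertain. Do not discard a site solely because its adenines are quiet.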